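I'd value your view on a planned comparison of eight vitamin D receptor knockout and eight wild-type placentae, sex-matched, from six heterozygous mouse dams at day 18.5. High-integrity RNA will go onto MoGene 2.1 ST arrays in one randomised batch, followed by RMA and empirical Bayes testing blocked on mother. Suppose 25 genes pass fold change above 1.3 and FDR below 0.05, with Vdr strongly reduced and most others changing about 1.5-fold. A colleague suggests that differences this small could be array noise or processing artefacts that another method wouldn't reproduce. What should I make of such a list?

The important detail is that both genotypes come from heterozygous dams and are compared within mother, in one randomised batch. Maternal physiology and processing therefore have little opportunity to masquerade as genotype.

Could noise still produce 1.5-fold differences? That is about 0.58 log2 units. Taking a rough between-placenta SD of 0.2, eight per group gives a standard error near 0.1, so such a change is almost six standard errors from zero. Noisier genes are penalised by the test, and the FDR already allows for examining thousands of them. RMA also tends to compress fold changes, while the fall in Vdr confirms that the samples and assay recover the known difference.

I would read the list as a modest, credible set of expression differences between knockout and wild-type placentae, with perhaps one or two false positives. Another method could shuffle borderline genes or give somewhat different magnitudes, but most should hold in direction. Report all 25 with their effect sizes and adjusted P values, and proceed to the biology.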